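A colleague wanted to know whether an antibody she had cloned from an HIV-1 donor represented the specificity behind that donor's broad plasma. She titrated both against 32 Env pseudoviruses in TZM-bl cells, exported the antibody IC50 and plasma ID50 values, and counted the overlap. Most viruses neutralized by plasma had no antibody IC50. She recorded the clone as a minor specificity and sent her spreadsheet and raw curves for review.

The conclusion is premature, because the spreadsheet hides curve shape. An antibody can share the plasma's target yet neutralize only a fraction of each virus population. A curve that flattens at 40% has no IC50 at any dose, so real activity gets counted as resistance.

She should refit inhibition at concentration c as y = T/[1 + (m/c)^h], leaving plateau T, midpoint m and slope h free. If several plateaus lie near or below 50%, she should rescore the entire panel at absolute IC20 = m × [20/(T − 20)]^(1/h). Sensitive viruses must have T above 20 and reach 20% reproducibly and dose-dependently within the tested range.

That threshold needs controls on the same panel at matching concentrations. An irrelevant antibody should give no IC20, and weak neutralizers should stay narrow. If noise crosses 20%, she should raise the threshold above it.

She can then compare IC20 with plasma ID50, tying resistant viruses as least potent. Overlapping calls and a strongly negative Spearman correlation would support a match, which epitope mutants should confirm. Even then, an antibody plateauing below 50% cannot itself produce the plasma ID50.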